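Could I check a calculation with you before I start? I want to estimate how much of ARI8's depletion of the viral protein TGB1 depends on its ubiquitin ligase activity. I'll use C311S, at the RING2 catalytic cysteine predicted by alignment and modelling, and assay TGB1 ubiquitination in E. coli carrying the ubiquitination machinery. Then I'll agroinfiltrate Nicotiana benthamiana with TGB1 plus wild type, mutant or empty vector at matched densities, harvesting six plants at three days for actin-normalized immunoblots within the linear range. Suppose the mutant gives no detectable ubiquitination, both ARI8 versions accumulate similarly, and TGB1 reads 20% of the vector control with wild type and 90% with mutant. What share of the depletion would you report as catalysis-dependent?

Wild type removes 80 percentage points of TGB1 relative to vector, and the mutant removes 10. Disabling catalysis therefore eliminates 70 of the 80 points.

That reading needs C311S to be inactive and still present. The cysteine was only predicted to be catalytic, and serine can sometimes accept ubiquitin as an ester, so I'd wonder about residual activity. But that ester transfers ubiquitin poorly, and your assay finds no TGB1 ubiquitination. Even if a trace of activity explained the entire remaining drop, it would only move the share up toward 100%. Similar accumulation rules out a shortage of mutant protein, and a conservative change at the catalytic cysteine is unlikely to disrupt the fold.

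I'd calculate the uncertainty from the six plants, since a reading of 90% may well be indistinguishable from the control. The share is (90 − 20)/(100 − 20) = 87.5%, so I'd report that roughly 88% of the depletion is catalysis-dependent.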